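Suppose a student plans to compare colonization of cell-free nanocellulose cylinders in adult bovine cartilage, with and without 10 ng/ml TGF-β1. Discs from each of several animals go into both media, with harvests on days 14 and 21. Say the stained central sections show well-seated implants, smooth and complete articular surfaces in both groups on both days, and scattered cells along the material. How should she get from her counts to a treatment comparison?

Each count records the cells on an implant after the surrounding tissue has spent weeks in a given medium. A difference in counts can therefore arrive together with a difference in tissue condition. That matters when controls have both more erosion and more implant cells than treated discs, a pattern that varies between labs and needs checking wherever surfaces wear unequally.

Here the surfaces are equally intact at both harvests, so the comparison follows directly from the sampling.

1. Sections are samples of a disc, so average their counts to get one value per disc.
2. Discs from one animal are related, so average them within each medium and day. Call the treated mean T and the control mean C.
3. Every animal supplies both media, so calculate the paired difference d = T − C.
4. Across n animals, the estimated effect is mean(d), with standard error SD(d)/√n.

She should report that difference and its confidence interval for each day, and read it as the difference in colonization between the media.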